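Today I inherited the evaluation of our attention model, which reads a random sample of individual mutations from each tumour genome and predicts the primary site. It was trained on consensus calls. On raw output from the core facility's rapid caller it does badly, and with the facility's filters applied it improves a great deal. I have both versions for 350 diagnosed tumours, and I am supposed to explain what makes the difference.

False calls can pile up in one sequence context, crowding real mutations out of every sample my model draws. So before blaming general noise, I will find the substitution class most inflated among failed calls, relative to passing and training calls, and check for repeats. I will drop only its failed calls and average several reruns of the frozen model. That alone might recover four-fifths of what full filtering does. Support for that figure is limited, so I will measure it on reserved tumours, against equally large removals from other classes.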